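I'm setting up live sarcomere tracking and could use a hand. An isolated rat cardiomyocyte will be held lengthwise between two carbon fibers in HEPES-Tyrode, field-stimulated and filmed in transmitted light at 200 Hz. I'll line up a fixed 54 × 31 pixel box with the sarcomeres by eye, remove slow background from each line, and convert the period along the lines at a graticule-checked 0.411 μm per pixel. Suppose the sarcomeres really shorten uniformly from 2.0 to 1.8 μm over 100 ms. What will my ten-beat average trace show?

I'll first check whether the camera can follow the pattern. At 0.411 μm per pixel, the period falls from 4.87 to 4.38 pixels, comfortably above the two-pixel sampling limit. The box is 22.2 μm long, so it holds about 11.1 periods at rest and 12.3 at peak. Picking only the tallest bin of an unpadded Fourier transform would give steps near 2.02 and 1.85 μm, but ordinary peak interpolation or a sinusoid fit locates a clean period far more finely.

Next I wonder what differs between the graticule and the cell. With the same optics, lateral magnification is essentially unchanged by the Tyrode, but the striations may be tilted relative to my lines. That inflates the period by one over the cosine of the angle, which is about 0.4% at 5 degrees and 1.5% at 10 degrees. Alignment by eye should therefore cost roughly 0.01 μm. A constant tilt cancels in fractional shortening, and a cell held between two fibers should rotate very little.

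The cell also moves, whereas the graticule does not. Sliding through a fixed box changes the pattern's phase without changing its period, and with uniform shortening the incoming sarcomeres have the same length as the rest. A point 50 μm from the stationary part moves about 5 μm in 100 ms, or roughly 0.25 μm per frame. That blur slightly lowers contrast but preserves spacing. Shortening spans 20 frames, so a one-frame alignment error between beats only rounds the corners a little.

I expect the stimulus-aligned ten-beat average to show the real contraction, falling from about 2.0 to 1.8 μm over about 100 ms, or 10% shortening. With the period estimated continuously, absolute errors should be roughly 0.01–0.02 μm, and averaging should cut random noise about threefold.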